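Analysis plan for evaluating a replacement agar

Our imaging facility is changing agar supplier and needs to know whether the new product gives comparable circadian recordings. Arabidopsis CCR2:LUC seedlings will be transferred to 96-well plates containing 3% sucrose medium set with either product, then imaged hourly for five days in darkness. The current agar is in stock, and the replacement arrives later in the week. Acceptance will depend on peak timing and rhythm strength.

Load both media on the same afternoon and start imaging that dusk, using roughly six-day-old seedlings already entrained on growth plates. Schedule sowing around the delivery.

Loading the current agar early and holding it under light/dark cycles would compromise the reference. Every cycle of waiting can add about an hour of phase delay, with increasing damping and more failed fits. An inferior replacement could then pass.

Apply FFT nonlinear least squares to the same interval for both products, covering no fewer than three cycles. Compare second circadian peak times, period standard deviations and damping.

For each agar, state the percentage of seedlings without a fit. Assign these a relative amplitude error of 1 and average them with the fitted values, reading a larger mean as poorer rhythmicity. Otherwise, a medium that abolishes marginal rhythms could appear to improve quality.

The waiting effect has not been widely confirmed. Before allowing any holding period in the facility protocol, test zero through three cycles on each agar, keeping age at imaging constant.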